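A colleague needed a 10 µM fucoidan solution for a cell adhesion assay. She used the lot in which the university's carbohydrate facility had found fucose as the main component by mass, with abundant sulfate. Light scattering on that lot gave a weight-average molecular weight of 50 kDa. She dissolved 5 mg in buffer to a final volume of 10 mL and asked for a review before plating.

Her preparation is sound. A molecular weight misleads when it is taken as proof of identity, because powder sold as fucoidan can give a plausible size while containing none that is detectable. Here an independent facility has already confirmed fucose and sulfate in the same lot, so no repeat testing is needed. Dividing 0.5 g/L by 50,000 g/mol gives 10 µM, a nominal value because chain lengths vary. She should record the lot and mass concentration and go ahead with the assay.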